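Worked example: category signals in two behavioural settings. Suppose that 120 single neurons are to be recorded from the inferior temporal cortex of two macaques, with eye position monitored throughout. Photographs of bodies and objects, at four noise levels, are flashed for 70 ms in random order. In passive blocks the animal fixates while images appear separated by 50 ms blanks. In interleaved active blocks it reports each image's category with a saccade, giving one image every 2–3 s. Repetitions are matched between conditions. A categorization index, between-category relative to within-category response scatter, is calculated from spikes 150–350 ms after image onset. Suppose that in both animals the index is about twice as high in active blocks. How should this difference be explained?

Let's sit where the neuron sits. In active blocks we see one image, respond after roughly 100 ms, and then rest for seconds. In passive blocks a new image hits us every 120 ms, so we never recover.

Could the previous image linger? Our counting window falls 270–470 ms after its onset, so we carry only its fading tail, plus some adaptation. That probably costs us some selectivity.

The larger problem comes from the following images. They appear at 120 and 240 ms and start driving us at roughly 220 and 340 ms. For about two thirds of the 150–350 ms window, we are therefore responding largely to a later picture, which also cuts short our response to the labelled one. Because order is random, those spikes add within-category scatter while the between-category separation shrinks. In active blocks, we have the whole window for one image. This could readily produce a twofold difference in both animals without any task effect.

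The likeliest main explanation is therefore presentation timing, and we cannot credit the doubling to categorization or attention. We need passive blocks with the same 2–3 s spacing. Reanalysing roughly 100–200 ms would reduce the overlap, but would leave adaptation unmatched.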